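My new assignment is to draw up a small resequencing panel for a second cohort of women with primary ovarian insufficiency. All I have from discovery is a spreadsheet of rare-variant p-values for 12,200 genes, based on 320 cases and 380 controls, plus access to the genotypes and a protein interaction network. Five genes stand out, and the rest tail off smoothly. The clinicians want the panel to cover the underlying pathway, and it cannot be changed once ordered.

First I must fix the shortlist that goes into HotNet2, because it largely determines the panel. It will contain network genes with q < 0.5, or the 20 strongest network genes if that leaves me short of 20. So little heat spreads to unscored genes that the program is effectively a sieve for my own candidates.

That explains why the tempting alternatives fail. Starting from the five standouts would add almost nothing to single-gene testing, assuming the program ran at all. Starting from 50 or 100 could give me a pathway in which over half the genes are irrelevant. Looking for an elbow in the local false discovery rate curve could land me at either extreme.

My working order will be as follows.

1. I will order the full spreadsheet by increasing p and set q(i) to the smallest value of 12,200 × p(j)/j at rank i or later.
2. I will then restrict to genes in the network and count those under 0.5. Probably there will be fewer than 20, and I will take the leading 20 without worrying about their significance.
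3. I will enter −log p as heat for the chosen genes and zero for every other node.
4. I will keep the results for all four δ thresholds, since I have no principled way to pick one, and mark recurring genes.
5. I will read the variant evidence for each candidate before giving it panel space. Strong hits without network partners go on too, as HotNet2 will miss them.

Before ordering, I will permute case status and redo the testing, shortlisting and network search, to see how readily comparable clusters arise by chance. The support for this rule comes from simulations with closely connected causal genes, and 20 is not a proven optimum. If the ovarian genes are scattered across the network, I should expect little gain.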